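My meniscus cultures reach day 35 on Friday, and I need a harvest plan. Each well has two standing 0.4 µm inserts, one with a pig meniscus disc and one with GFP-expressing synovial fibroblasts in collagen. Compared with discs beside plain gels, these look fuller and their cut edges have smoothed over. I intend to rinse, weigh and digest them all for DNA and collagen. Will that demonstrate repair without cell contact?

Hold off on digestion, because it would destroy your best evidence. Those smooth edges could be synovial fibroblasts and their matrix. Such cells can get into a neighboring insert in about three weeks, and they would raise all three of your readouts. Experience varies among laboratories and the frequency is unknown, so find out on Friday whether it happened here.

Begin by imaging every disc in place for GFP, before lifting or washing it. Then reserve a piece of each, with its surface intact, for sections and anti-GFP staining. This is the step that matters most. Source gel will show whether the label persisted, and unexposed discs will show the background. Also apply a nuclear stain to the well floors and to each membrane's upper and lower faces.

Now assay the remaining tissue. Give the proportion of wells with stray fibroblasts, and present the effect for all wells and for clean wells alone.

If cells crossed, repeat with hanging inserts and check again. Add a filtered conditioned-medium group too, since repair there would support a soluble mechanism. Wherever separation remains unverified, describe a co-culture benefit that may involve contact.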